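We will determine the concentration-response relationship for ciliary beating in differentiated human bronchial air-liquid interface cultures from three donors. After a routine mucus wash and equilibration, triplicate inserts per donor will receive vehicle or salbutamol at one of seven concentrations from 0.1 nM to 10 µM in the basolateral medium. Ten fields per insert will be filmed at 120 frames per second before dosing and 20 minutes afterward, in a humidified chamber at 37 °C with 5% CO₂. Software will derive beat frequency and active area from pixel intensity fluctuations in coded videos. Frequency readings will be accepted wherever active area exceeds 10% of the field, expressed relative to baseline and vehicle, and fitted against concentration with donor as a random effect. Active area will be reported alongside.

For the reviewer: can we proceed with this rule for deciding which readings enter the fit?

The acceptance rule depends on a quantity that salbutamol could itself change. In raising cyclic AMP, the drug can stimulate chloride and fluid secretion as well as speed up cilia. Better hydration could free sluggish patches or alter optical contrast, carrying some fields across the 10% line. The risk is that the fields contributing at high concentrations would differ from those contributing under vehicle.

For that to distort the curve appreciably, many fields would have to lie near the cutoff. I would not expect this in well differentiated, washed cultures, where moving cilia usually cover considerably more of the surface, although a sparsely ciliated donor could be an exception. The proposal also reports active area, so recruitment of previously still cilia should be visible as a separate result. Removing the threshold would be worse, because a nearly motionless field yields a frequency dominated by noise, and entering it as zero would confuse how many cilia beat with how fast they beat.

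The handling raises few other concerns. A mucus wash also stimulates cilia mechanically and leaves liquid behind, but equilibration precedes the baseline, and vehicle inserts capture the remaining drift. Basolateral dosing avoids flooding the apical surface again. Illumination can warm the culture, but the chamber is controlled and vehicle inserts undergo the same filming. At 120 frames per second, frequencies up to 60 Hz can be represented, well above the expected range, so faster cilia should not disappear from the active area through inadequate sampling. Coded videos and a cutoff fixed in advance leave little room for selective judgment.

I am fairly confident that the rule is sound for measuring the frequency of detectably beating cilia, and I recommend proceeding. My one request is that the active area report include every filmed field, with the rejected ones identified by concentration and time point, so that readers can see whether acceptance shifted with dose.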